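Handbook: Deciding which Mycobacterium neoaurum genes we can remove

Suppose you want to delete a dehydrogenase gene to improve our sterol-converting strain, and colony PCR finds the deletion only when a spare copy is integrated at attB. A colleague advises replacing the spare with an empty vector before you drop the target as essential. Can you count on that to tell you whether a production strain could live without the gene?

Yes, provided that the replacement works in your strain and you verify the products. A growing clone with no intact copy proves viability, whatever blocked the direct deletion. In Mycobacterium smegmatis, a pdtaS deletion built under cover of a spare copy grows almost normally once the spare is gone. Nobody knows how often M. neoaurum genes behave that way, but dropping the target on the PCR results alone could cost you a useful strain.

1. Verify the deletion at the native locus. The test means something only if the spare is the last intact copy.
2. Transform one aliquot of cells with an empty attB vector whose resistance marker differs from the resident one. This lets you select for the newcomer.
3. Give another aliquot the same amount of that vector with the dehydrogenase gene in it. Without this control, a failed exchange looks just like a lethal loss.
4. Use only the newcomer's antibiotic, and allow extra incubation time. The old antibiotic would kill the clones you want, and nulls may be slow.
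5. Find clones that have lost the old marker, then check candidate nulls by PCR and Southern blot. Resistance patterns cannot exclude a surviving copy.
6. Express verified replacements per microgram of DNA, so that the two vectors can be compared.

When both vectors fail, fix the procedure or try regulated depletion. When nulls are very scarce beside the control, sequence them for suppressors before building on them. When only the control gives replacements, essentiality is supported on that medium, so choose another target. When both give similar numbers, passage a null without antibiotic, screen for vector loss, and take the unmarked strain into growth and sterol conversion assays, complementing any change you find.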